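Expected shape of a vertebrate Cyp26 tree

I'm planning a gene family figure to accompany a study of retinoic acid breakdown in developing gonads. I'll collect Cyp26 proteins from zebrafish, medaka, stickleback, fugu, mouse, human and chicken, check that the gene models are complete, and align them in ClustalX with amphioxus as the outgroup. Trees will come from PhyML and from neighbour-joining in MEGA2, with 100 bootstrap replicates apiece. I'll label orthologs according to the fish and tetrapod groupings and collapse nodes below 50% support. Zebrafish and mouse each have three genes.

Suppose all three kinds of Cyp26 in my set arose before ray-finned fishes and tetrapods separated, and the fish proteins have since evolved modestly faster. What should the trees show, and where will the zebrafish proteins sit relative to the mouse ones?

I start with three genes in the common ancestor of fishes and tetrapods. Each passes down both lineages, so the splits between genes are older than the splits between species.

Could copies lost along the way mislead me? If fish kept one ancient duplicate and tetrapods another, I would mistake paralogs for orthologs. That needs an extra duplication plus complementary losses, and nothing here suggests either. Three genes in both zebrafish and mouse fit simple retention, which conserved neighbouring genes could confirm. Losing a copy after the teleost genome duplication would leave orthology with mouse intact.

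Next the sequences diverge, and I align them and infer trees. Complete models limit missing sequence, but faster fish branches could be attracted towards amphioxus or each other. That would take severe rate differences and saturation, whereas modest acceleration should mainly lengthen branches.

I therefore expect both methods to recover three clades, Cyp26a1, Cyp26b1 and Cyp26c1, each containing a fish group sister to a tetrapod group. Each zebrafish protein should branch beside the medaka, stickleback and fugu cluster, on a somewhat longer path from the root, and be more closely related to its mouse ortholog than to either zebrafish paralog. A few shallow nodes may collapse without changing those assignments.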